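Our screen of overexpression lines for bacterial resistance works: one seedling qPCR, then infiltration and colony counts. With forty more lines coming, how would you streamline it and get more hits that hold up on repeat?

I'd put the effort into independent repeats and save it on the counting. Hits usually evaporate because of tray effects, variable expression or an insertion that merely stunts the plant.

Run the forty in batches of about ten, with six to eight plants per line, randomised across trays. Include empty vector and a known resistant control every time, using seed bulked under the same conditions. Photograph rosettes first, since small or lesioned plants often have nonspecific resistance.

Assuming Pseudomonas on Arabidopsis, infiltrate four to five week old plants at OD600 0.0002, always at the same time of day, and sample on day three. Pool two to four discs per plant, bead mill them, dilute in 96-well plates and spot 10 microlitres with a multichannel. Save day zero counts for confirmation. A luminescent strain is faster still, and worth calibrating against counts if more screens will follow.

Drop the upfront seedling qPCR, which may not reflect adult expression. Instead, freeze infected and mock leaf samples on days one and three, and test only the hits and any negatives you care about. Compare total transcript with infected empty vector plants, and protein if you can. Infection can induce the native gene enough to erase a line's advantage, and 35S output may fall, hold or rise. That varies between labs, so check yours against the mocks.

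Analyse log counts with plant as the replicate and batch as a block. Retest anything about half a log below control in two fresh sowings, and believe a gene when two or three independent lines agree.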